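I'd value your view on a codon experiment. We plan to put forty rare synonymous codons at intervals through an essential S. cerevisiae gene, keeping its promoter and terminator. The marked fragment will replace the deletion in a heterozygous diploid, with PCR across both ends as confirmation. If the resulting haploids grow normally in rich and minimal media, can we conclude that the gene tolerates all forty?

Not from that alone. Your design is a nearly identical copy of something the cell still possesses, and small differences between such copies can be smoothed away, probably by repair or recombination. It is known for amino acid substitutions, and I'd suspect silent ones too. The surviving wild-type gene could hand back stretches of ordinary codons, so you would overstate how much recoding is tolerated.

Your PCR locates the insert, but an allele in the right place may have lost some of its changes. Take haploids from several independent transformants, sequence the full coding region, and tick off all forty, especially near the fragment ends. Claim tolerance only for those present. If some repeatedly revert, carry the recoded gene on a centromeric plasmid in deletion haploids, confirm its sequence there, and measure growth against the original gene on the same vector.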